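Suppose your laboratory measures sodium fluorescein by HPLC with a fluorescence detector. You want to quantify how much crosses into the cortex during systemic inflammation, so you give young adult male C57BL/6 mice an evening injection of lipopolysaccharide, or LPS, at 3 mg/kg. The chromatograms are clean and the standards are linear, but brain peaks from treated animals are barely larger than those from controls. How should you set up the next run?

Lower the dose to 2 mg/kg and give it on two consecutive evenings. Inject intraperitoneally one hour into the dark phase of a 12-hour light/dark cycle, under red light, using the first day's weights both times. Controls receive vehicle on the same schedule.

Why not simply go up to 5 mg/kg? You may get some leak, but you should also expect deaths. A single injection can pass from ineffective to lethal with no workable range between, and a better detector cannot open a barrier that has stayed shut. Repeating the lower dose tends to give consistent leak in animals that survive. Why repetition helps remains untested.

Give the fluorescein 24 hours after the second injection. Forty-five minutes later, anesthetize, collect serum and perfuse. Convert your peak areas to amounts, correct for dilution, and divide fluorescein per gram of cortex by fluorescein per microliter of serum.

The evidence is limited and laboratories disagree, so begin with a small cohort. Confirm that the mice survive and that their uptake clearly exceeds control values.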